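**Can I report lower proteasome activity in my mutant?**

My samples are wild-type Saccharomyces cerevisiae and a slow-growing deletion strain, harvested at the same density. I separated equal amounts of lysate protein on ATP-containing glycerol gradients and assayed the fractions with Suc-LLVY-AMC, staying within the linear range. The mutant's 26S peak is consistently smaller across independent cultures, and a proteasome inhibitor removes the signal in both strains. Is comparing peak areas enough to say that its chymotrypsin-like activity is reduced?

**Accepted answer**

Yes. This assay becomes unreliable when people use it to infer PA28 or LMP7 loss in cells such as mouse macrophages, where either can disappear without a clear drop. Published findings there are mixed, so anyone doing that should blot for both and test their own knockout controls.

Budding yeast has neither PA28α/β nor LMP7, so that concern does not apply. Subtract the inhibitor-resistant background, add up the 26S fractions, and divide the mutant total by the wild-type total. Report that ratio, with its variation between cultures, as relative chymotrypsin-like activity.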